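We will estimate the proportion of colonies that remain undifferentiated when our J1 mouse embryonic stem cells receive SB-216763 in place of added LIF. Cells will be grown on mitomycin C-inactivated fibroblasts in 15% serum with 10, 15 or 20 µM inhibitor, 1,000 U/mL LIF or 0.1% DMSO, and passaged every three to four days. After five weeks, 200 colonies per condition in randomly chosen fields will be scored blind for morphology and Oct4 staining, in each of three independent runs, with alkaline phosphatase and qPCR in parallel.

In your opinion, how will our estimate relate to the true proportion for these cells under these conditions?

Your number begins with cells that survive each passage, reattach and grow into colonies. Along the way, a cell can self-renew, differentiate, die or be discarded in the split. Differentiated cells generally replate and multiply less well, so roughly nine to twelve passages will enrich for self-renewing cells. That would mislead if you wanted the fate of the starting cells, but you are asking about colonies present at five weeks, and this selection is part of the conditions. The same goes for LIF supplied by the feeders, whose contribution the DMSO arm will show.

Those colonies must then survive fixation and washing, and be recognised. Compact colonies could lift off, lowering the estimate, while flat, differentiated ones could blend into the fibroblasts, raising it. For scale, if the true proportion were 60%, you would have to overlook about a third of the differentiated colonies to read 70%. Colonies usually hold well on feeders, and random fields scored for both morphology and nuclear Oct4 should keep omissions well below that. Oct4 can linger early in differentiation, but morphology catches much of this, and alkaline phosphatase and qPCR would expose a large mismatch.

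Finally, the count becomes a statement about J1. Other lines may respond differently to GSK3 inhibition, but even a large difference would add no error here, because J1 is the population you want to describe.

I expect your estimate to lie close to the true proportion of undifferentiated colonies, with no substantial bias in either direction. Counting error will be at most roughly seven percentage points either way per run at 95% confidence, or four across 600 colonies, widened by clustering and variation between runs. Go ahead, and report it for J1 cells on feeders in serum at five weeks without added LIF.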